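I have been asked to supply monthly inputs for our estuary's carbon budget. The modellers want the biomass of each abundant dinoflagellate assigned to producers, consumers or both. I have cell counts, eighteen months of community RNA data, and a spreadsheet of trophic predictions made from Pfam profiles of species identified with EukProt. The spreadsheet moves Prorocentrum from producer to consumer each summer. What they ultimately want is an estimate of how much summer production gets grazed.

Before moving any biomass, I need to rebuild the species bins against a second database and classify them again. Each existing bin holds only transcripts resembling EukProt's references, so a reference gap reads as a silent gene. That could produce the summer switch, and the grazing estimate would inherit it. Error bars from resampled reads would miss this entirely.

I'll use PhyloDB, checking that it covers our species and noting shared source transcriptomes, which would make agreement less persuasive. Search settings, model features, training scaler and completeness rule all stay fixed. Then I'll line up each database's monthly majority calls.

For every bin, I'll also total transcripts per million by KEGG pathway. Do photosynthesis and carbon fixation fall in summer relative to digestion, fatty acid degradation and autophagy? That would only suggest feeding, since phototrophs use those pathways too.

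Prorocentrum changes compartment only if both databases and the pathways support it. Otherwise I'll mark those months unresolved and request a budget under each assignment. Without ingestion measurements, even the agreed assignments remain predictions.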